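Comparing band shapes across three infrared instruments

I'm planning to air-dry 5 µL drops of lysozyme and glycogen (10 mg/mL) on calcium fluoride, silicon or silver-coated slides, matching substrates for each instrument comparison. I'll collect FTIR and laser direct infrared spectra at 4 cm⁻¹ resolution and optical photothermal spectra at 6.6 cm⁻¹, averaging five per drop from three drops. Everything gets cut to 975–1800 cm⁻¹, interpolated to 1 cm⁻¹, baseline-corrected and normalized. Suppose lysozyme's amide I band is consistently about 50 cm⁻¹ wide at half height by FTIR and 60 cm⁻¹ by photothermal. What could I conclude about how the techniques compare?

You could conclude that, for these dried lysozyme drops, the photothermal measurement gives an amide I band about 20% broader than FTIR, so their band shapes are not directly interchangeable.

The unequal resolution settings are too small to explain this. Instrumental and natural widths combine roughly in quadrature, so moving from 4 to 6.6 cm⁻¹ would widen a 50 cm⁻¹ band by only about 0.3 cm⁻¹. Even straight addition gives just 2.6 cm⁻¹ of the 10 observed. Interpolation and intensity scaling leave the width essentially unchanged, substrates are matched, and the difference repeats across drops. Report both widths with their between-drop spread, although width alone won't identify the mechanism or which technique is more accurate.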